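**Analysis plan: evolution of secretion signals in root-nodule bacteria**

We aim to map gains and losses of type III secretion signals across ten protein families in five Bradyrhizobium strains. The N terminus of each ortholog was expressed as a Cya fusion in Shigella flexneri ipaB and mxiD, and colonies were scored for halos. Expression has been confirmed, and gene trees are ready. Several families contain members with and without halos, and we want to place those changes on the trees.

Halos form when enough exported fusion accumulates around a colony to be detected. Secreted fusions can fall short of this, so mapping plate scores directly could invent evolutionary losses.

Before reconstruction, every ortholog lacking an ipaB-specific halo will therefore be assayed in exponential liquid cultures of both strains. We will probe pellets and supernatants, the latter concentrated about 25-fold, for Cya. Reprobing must always show IpaD released by ipaB and cAMP receptor protein retained.

Because orthologs differ in expression, we will compare secreted fractions, (S/c)/(S/c + P). S and P denote unsaturated supernatant and pellet intensities, and c denotes their lanes' ratio of culture volumes, supernatant over pellet. No threshold is established, so known secreted and non-secreted fusions will accompany each run.

Clear export by ipaB alone will be coded as present. No export, or a trace despite very high expression, will be coded as absent. Failed expression, failed controls or mxiD release will be coded as missing. Any inferred loss will prompt a start-codon check and remain provisional, since fusions can mask signals.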